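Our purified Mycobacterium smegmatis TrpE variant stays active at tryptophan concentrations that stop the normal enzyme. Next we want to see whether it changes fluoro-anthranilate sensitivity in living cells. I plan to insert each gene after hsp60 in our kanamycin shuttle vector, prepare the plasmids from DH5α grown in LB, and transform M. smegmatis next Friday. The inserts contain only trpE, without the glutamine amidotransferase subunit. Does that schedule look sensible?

What stands out is an enzyme that ignores tryptophan paired with a promoter that is also on in E. coli. DH5α may give you the normal construct and never the variant. Chorismate depletion or excess anthranilate is the suspected reason, and the failure can occur despite LB and a trpE-only insert.

Rearrange the week so that electrocompetent M. smegmatis is waiting when the ligations finish. Use dephosphorylated vector, desalt the variant reaction into water, and deliver most of it to those cells (0.2 cm gap, 2.5 kV, 25 µF, 1,000 Ω). Expect few transformants, so spread the full recovery on 25 µg/mL kanamycin.

After three to five days, run PCR from the vector into trpE, using a backbone-only plate to judge how many colonies you need. Confirm by digesting and sequencing PCR products covering hsp60 and all of trpE, with no plasmid rescue into DH5α. Then measure sensitivity in medium lacking tryptophan, including normal-gene and empty-vector controls.

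Toxicity is unproven, and your allele may behave differently. A small parallel DH5α transformation of both ligations will indicate whether it is selected against.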